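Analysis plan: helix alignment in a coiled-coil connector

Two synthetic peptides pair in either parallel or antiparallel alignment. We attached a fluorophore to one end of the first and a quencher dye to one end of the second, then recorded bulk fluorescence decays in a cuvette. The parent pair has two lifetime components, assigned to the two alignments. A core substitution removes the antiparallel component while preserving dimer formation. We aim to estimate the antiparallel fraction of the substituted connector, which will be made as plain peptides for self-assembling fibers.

The primary outcome will be the antiparallel fraction of the unlabeled substituted pair. The decays cannot supply it, because terminal dyes have different surroundings in each alignment and may destabilize just one. A weak substitution could then erase a component that survives in the labeled parent, even if that alignment predominates without dyes.

We will measure the substituted pair with and without dyes by NMR, matching buffer, concentration, temperature and equilibration time. Both forms of the parent will be included, but will not provide a correction factor, since dye and substitution effects may interact. Interhelix contacts will identify the alignments, and integrals of resolved signals will give their fractions. If the signals cannot be separated, another independent readout will be required.

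Each fraction f will be expressed as odds, f/(1−f). Dye bias will be labeled odds divided by unlabeled odds. The substitution's effect will be unlabeled variant odds divided by unlabeled parent odds.

Pending these measurements, we will report the primary outcome as unresolved, between near zero and roughly the unlabeled parent's value.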